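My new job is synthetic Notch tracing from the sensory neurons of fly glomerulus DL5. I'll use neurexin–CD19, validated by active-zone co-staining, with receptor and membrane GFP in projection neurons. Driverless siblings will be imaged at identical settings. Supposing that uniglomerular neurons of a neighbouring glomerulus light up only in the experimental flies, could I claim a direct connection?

Dark siblings would dispose of spontaneous reporter activity. But my validation stops short of the property I'm claiming, and an early step can look normal while a stricter requirement fails. Inhibitor-treated cytomegalovirus can bind cells normally on ice, yet be poorly retained when warm.

Co-staining is my cold assay. It shows arrival at synapses, leaving exclusivity untested, so I could be promoting a neighbour to a partner.

I couldn't make the claim. Enriched neurexin ligands can label exactly these mismatched neurons, probably through nonsynaptic contact. Since other labs get mixed results, I'll check directly, running synaptobrevin and syndecan fusions alongside as the likelier selective options. I'll count uniglomerular neurons labelled outside DL5, repeat with another donor class, and reject ligands that exceed driverless background. Any surprising partner stays a candidate until electron microscopy or paired recordings confirm it.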